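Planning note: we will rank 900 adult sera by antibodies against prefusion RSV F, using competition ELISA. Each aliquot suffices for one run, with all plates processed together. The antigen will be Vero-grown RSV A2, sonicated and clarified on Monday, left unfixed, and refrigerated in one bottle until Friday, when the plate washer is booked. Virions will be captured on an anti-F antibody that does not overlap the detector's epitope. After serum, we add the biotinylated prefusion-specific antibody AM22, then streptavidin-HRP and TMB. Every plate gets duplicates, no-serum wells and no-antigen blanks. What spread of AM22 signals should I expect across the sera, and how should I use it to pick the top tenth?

I would normally expect a broad, continuous spread. Virtually every adult has had RSV, and sera with more antibody blocking AM22's site at the apex of F should give lower signals. But that requires plenty of prefusion F on the plate when AM22 arrives.

Competition assays with stabilized recombinant F can take that for granted. Here I have wild-type F, which is metastable and refolds irreversibly to the postfusion form, destroying the AM22 epitope. It will have been sonicated and then left unfixed in the refrigerator for four days. RSV keeps poorly under such conditions. I don't know what fraction of prefusion F would survive, and cold will slow the loss, but I can't assume enough remains.

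Does using one bottle rescue the ranking? It makes the loss uniform, so moderate decay would mostly shrink the signal while preserving order. Severe decay would push every well toward blank, making weak sera look like strong blockers. The top tenth lies at the low end, exactly where noise takes over first. The non-overlapping capture antibody avoids competition with AM22 but doesn't guarantee the right conformation. Duplicates can't restore the range, and the no-serum wells would reveal failure only after all 900 aliquots were spent.

So I can't predict a useful spread from Monday's antigen, and the risk of an irreversible, compressed run is too high to accept. I would time the harvest for Friday and use the antigen fresh and cold. Before opening any study aliquots, I would test that preparation on a small plate with a dilution series of spare adult sera, requiring a strong no-serum signal over blank and choosing a dilution at which strong blockers remain distinguishable.

Only then would I run the cohort, calculate inhibition as one minus the ratio of blank-subtracted sample signal to blank-subtracted no-serum signal on each plate, and take the 90 sera with the highest mean inhibition.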